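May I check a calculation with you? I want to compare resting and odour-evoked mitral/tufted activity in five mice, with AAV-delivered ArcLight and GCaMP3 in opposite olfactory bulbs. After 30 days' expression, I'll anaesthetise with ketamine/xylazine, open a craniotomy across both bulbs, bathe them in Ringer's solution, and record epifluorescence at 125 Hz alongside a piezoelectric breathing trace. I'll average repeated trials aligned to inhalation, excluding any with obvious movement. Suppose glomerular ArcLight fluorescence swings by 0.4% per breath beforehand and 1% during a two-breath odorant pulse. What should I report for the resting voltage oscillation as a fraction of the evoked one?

Let's start with the arithmetic: 0.4 divided by 1 is 0.4. To call that a voltage ratio, we need both swings to come from membrane potential. Mitral/tufted cells do follow breathing at rest, so a real oscillation is plausible.

But we also have a craniotomy across both bulbs, with only Ringer's solution on top. Each breath can shift the tissue and change its blood volume, and ArcLight's bright resting fluorescence turns both into signal. Excluding obvious movement removes the jerks, while the small, regular pulsation remains. Because we align to inhalation, averaging preserves it just as well as it preserves the neural rhythm.

How much would we need? As a rough illustration, if brightness changes by 1% over 10 micrometres, a 2 micrometre shift gives us 0.2%, already half the resting swing. If that artefact adds in phase to both measurements, our true ratio is 0.2/0.8, or 25%. With a different phase it could hide some voltage signal instead, so 40% isn't even a secure upper limit.

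Can the opposite bulb settle it? It helps, but GCaMP3 is slower and dimmer at rest, and that bulb has its own brightness gradients and vessels. A similar swing there would make us suspicious, while a flat trace wouldn't fully clear the ArcLight side.

So we can report that the resting breath-locked fluorescence swing is 40% of that during odour, but we can't yet give a voltage fraction. To get one, we should register the frames, look for opposite-signed changes across vessel edges, and stabilise the surface with agarose and a coverslip. Then we measure what remains with a voltage-insensitive fluorophore in the same regions, ideally with reflectance to track blood absorption. We subtract that artefact as a waveform from both periods and recalculate the ratio.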